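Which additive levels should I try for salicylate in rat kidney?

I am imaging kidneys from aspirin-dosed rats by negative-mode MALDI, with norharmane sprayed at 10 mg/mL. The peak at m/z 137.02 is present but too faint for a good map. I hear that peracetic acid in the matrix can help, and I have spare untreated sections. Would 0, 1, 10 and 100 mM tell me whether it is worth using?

Best answer: That series could miss the benefit entirely. Expect little change at 1 mM, roughly double the signal near 5 mM, and less than plain matrix by 10 mM. The response follows the crystals, which become large and uneven with excess additive.

Spray 0, 2, 3.5, 5 and 7 mM over equal dried salicylate spots on kidney, in triplicate. Divide each mean intensity by the plain control's, and examine the tissue under polarized light. Choose a fine, even coating whose gain exceeds scatter, breaking ties downward. The exact peak remains unknown.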